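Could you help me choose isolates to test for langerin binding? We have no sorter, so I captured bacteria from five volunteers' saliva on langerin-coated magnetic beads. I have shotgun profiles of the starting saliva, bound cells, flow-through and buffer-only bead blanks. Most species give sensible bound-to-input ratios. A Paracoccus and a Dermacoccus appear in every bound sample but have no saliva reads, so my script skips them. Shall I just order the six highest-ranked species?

First, put the two skipped species on a candidate list of their own. Beads concentrate whatever sticks to them, so a binder can be invisible in saliva and plentiful after capture. These genera suggest soil and skin, but an intact stray cell can also carry a glycan that langerin recognizes. Ordering only from the ranking could therefore miss real binders.

Keep both out of the ratio calculation, because their scores would depend on whatever you substituted for zero. Next, look for them in the bead blanks and in flow-through samples of matched cell number. Similar levels there lower their priority, since reagent DNA also turns up in every volunteer's sample.

Order those that pass alongside your best-ranked species. Titrate soluble langerin on each pure culture by flow cytometry, with unstained and detection-reagent-only controls. Accept binding only if it drops with 20 µg/mL mannan and, in another tube, with 10 mM EGTA. This also weeds out cells that merely stick to beads.

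Describe any confirmed extra species as binders detected only after capture. Calling them oral residents would take further evidence, such as targeted qPCR on the saliva.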